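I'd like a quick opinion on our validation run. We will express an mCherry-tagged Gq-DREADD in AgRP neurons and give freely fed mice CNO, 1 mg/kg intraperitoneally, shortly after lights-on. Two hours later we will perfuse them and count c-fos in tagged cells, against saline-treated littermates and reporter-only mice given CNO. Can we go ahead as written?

You are inferring activation from a later response, which misleads whenever a cell can be activated without producing that response. In AgRP neurons, this is a real problem for Gs-DREADDs. They can phosphorylate CREB and drive feeding for days without detectably inducing c-fos, and so have to be validated on phosphorylated CREB.

Your receptor couples to Gq, however. In these same neurons, at your dose and interval, Gq activation does induce c-fos, while leaving phosphorylated CREB without a detectable rise. The response that your stain depends on is one that your receptor delivers.

So yes, run it as written. For each mouse, calculate the percentage of tagged cells containing c-fos, compare the treated group with your two controls, and take a clear increase as confirmation that the receptor works.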